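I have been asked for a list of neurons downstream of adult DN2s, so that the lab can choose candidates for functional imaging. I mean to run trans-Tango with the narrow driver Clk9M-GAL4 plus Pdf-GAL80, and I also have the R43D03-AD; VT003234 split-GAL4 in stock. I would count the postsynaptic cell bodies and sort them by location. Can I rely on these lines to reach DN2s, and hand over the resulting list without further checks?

Yes, both lines reach DN2s, usually one of the pair, and both are suitable for confirming DN2 anatomy. They are a better starting point than a broad clock driver with cry-GAL80, which can leave s-LNvs and DN1as labeled. Pdf-GAL80 shows no obvious failure of that sort.

The partner list still needs checking, though. In trans-Tango, the Clk9M combination sometimes labels DN1as, which Pdf-GAL80 was never meant to repress. Their partners would light up in the same color as those of the DN2s. The split line has a different limitation, since it is too weak to show the DN2s themselves in this assay. What matters most is therefore agreement between the two drivers.

My steps will be these:

1. I will list every cell type in the parent Clk9M pattern and regard each as a possible starting cell until staining rules it out.
2. I will image about ten brains with Pdf-GAL80 and ten without, using the same bright, non-stochastic reporter and settings. Anti-PER and anti-PDF will let me count labeled cell bodies by group. Dim cells will count as labeled.
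3. I will view the split line separately with cytosolic 20xUAS-6xGFP, which makes its arbor traceable.
4. I will run trans-Tango with both drivers under matched conditions. In each Clk9M brain, I will record which presynaptic cells are labeled and flag any DN1as.
5. I will tabulate postsynaptic groups separately for each driver. A group seen only with Clk9M will stay provisional, especially if it comes from flagged brains. I will not call it false, because the weaker line could miss a real partner.

I will set up both crosses now and put the partners they share at the top of the imaging list.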